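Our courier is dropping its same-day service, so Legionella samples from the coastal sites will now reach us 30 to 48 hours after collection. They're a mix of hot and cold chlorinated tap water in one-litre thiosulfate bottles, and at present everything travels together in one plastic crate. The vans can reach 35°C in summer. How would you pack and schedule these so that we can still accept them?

I'd use separate insulated boxes for hot and cold samples and process them on arrival. The usual target is 24 hours, with 48 commonly the limit, so check what your method and accreditation allow.

- Collect just before pickup, Monday to Wednesday, recording collection times.
- Let hot samples cool before boxing them.
- Aim for about 6 to 18°C, in darkness, unless your method specifies otherwise. Use chilled gel packs separated from the bottles, and avoid freezing.
- Put a logger in each box, and trial a full load for 48 hours at 35°C first.
- Flag or resample anything outside your time or temperature limits.

A 48-hour delivery leaves no processing time, so those routes need an overnight carrier, staff drop-off or a nearer accredited laboratory, as do outbreak samples.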